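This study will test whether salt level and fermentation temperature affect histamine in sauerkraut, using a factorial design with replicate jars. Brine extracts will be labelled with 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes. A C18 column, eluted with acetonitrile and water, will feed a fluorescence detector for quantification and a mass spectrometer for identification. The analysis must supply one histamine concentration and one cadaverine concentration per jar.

Conventional processing accepts one retention time per target mass, which here would reject two real histamine peaks. Doubly labelled histamine elutes at three well-spaced times, each showing [M+H]+ at m/z 640–641. We will locate them by injecting histamine alone and extracting that mass across the full run. We will then aim for a resolution of at least 1.5 between cadaverine and the final peak. Combined fluorescence area is linear with concentration, but has not been shown to outperform a single peak, so individual areas will be retained for comparison. The primary response for all calibrants and jars will be the three-peak sum.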